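**Handout: finding the unit**

At a hyperexcitable fly synapse, a spontaneous voltage blip can be twice the size produced by one vesicle of transmitter, probably because vesicles discharge together. Using the average blip as a yardstick undercounts the vesicles in a stimulated response. The proper yardstick comes from making release so rare that most successes are single.

A cloned circle of environmental DNA can carry two unrelated inserts and two copies of the carrier DNA. Short-read assembly collapses the identical carriers into one, so genes from separate sources seem linked. Long reads around the whole circle reveal its real composition.

In each case, something compound is mistaken for something single.

**Exercise**

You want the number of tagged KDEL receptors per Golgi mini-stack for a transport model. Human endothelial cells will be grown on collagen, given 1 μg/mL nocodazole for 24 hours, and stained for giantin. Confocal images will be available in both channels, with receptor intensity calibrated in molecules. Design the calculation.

**Solution**

Nothing guarantees that one visible object is one unit, and hidden multiples raise the apparent content of each. The punctum matches the blip or clone, and the mini-stack matches the vesicle or insert. Averaging over puncta could thus give the model too many receptors per stack. As with the clone, structure must settle the matter, because receptor brightness is the unknown.

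Around half the puncta in such cells can be dimers, making the average 1.5 times too large. Other laboratories have mixed results, so this fraction needs measuring.

Outline objects using giantin, leaving touching pairs intact, and measure deconvolved lengths. Establish single-stack length, starting from 0.6 μm, and confirm some pairs by electron microscopy. Divide each length by the unit and round, with a minimum of one. If 100 puncta comprised 50 singles and 50 pairs, you would divide their summed receptors by 150. Do this per cell, and report the dimer fraction alongside.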